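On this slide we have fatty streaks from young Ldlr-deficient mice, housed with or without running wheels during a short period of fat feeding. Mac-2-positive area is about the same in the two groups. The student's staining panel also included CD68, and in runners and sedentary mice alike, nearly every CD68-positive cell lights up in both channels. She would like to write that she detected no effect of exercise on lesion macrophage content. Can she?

Remember when Mac-2 misleads us. It marks only those macrophages that carry galectin-3, a share that shrinks in older plaques and grows with statins or cholesterol withdrawal. If that share differs between groups, equal staining can disguise unequal totals, and we must rely on CD68. But look at her two channels. Almost all the CD68-positive cells carry Mac-2 in both groups, so there is no sizeable unlabelled population to hide a change. Mac-2 is an adequate proxy in these lesions. She can write her sentence and give the usual confidence interval.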